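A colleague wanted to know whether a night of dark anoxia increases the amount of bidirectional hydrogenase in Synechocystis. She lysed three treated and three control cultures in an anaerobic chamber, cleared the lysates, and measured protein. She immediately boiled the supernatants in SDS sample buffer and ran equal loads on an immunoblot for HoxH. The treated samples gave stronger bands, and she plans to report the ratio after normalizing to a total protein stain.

The supernatants were boiled in SDS, so the signal comes from denatured polypeptide and requires no working enzyme. Her preparation is suitable as it stands.

Cleared cyanobacterial extracts need more care when the readout is H₂-dependent benzyl viologen reduction over hours. In that setting, activity can fade early even under anoxic handling, and anaerobic desalting followed by 2.5 mM reduced glutathione helps to raise and sustain it. An antibody on a blot detects HoxH whether or not the enzyme was active before boiling. Those extra steps would merely dilute her samples.

She should proceed with ordinary densitometry. That means subtracting local background, dividing each band by its lane's total protein signal, and comparing the groups with each culture as one replicate. A dilution series will show whether both signals lie in the linear range, and a deletion strain, if available, will confirm the band's identity. She can then report the ratio and its confidence interval as the change in soluble HoxH abundance.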